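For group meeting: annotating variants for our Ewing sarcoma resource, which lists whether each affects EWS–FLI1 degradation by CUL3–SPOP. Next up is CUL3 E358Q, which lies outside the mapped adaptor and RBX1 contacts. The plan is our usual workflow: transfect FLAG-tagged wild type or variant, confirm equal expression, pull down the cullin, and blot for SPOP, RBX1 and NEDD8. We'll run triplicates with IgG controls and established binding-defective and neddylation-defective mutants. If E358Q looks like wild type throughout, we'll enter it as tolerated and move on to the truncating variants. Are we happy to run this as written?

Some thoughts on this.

Your entry will describe EWS–FLI1 degradation, so I am asking whether a variant could pass all these blots and still fail at that. The IgG and defective mutant controls cover nonspecific binding and show that you can detect lost assembly or neddylation. Matching expression makes the comparison fair. A normal result would convincingly show that E358Q can assemble and be modified.

But its position already makes that the likely outcome. Residue 358 lies in the cullin repeat stalk, away from both the SPOP and RBX1 sites. If it does harm, the more plausible routes are altered scaffold geometry or altered regulation, such as adaptor exchange through CAND1, which binds along the cullin. A steady-state pulldown of overexpressed protein could miss either. CUL3 itself shows that this distinction matters: the hypertension-causing form lacking exon 9 still binds adaptors and RBX1 and is neddylated, yet fails to degrade WNK kinases properly.

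Glutamate to glutamine is much milder than that deletion, and it may well be harmless. I can't predict a defect. I am fairly confident, though, that your workflow is least sensitive to the very defects this position could cause, so a normal result would add little support for calling it tolerated.

I would run the pulldowns, but add one functional test before making the entry. Deplete endogenous CUL3 in a Ewing line, restore wild type or E358Q at near-native levels alongside an empty vector, and compare EWS–FLI1 turnover. Enter it as tolerated if it restores degradation as well as wild type does. Until then, record it as having normal assembly and neddylation, with degradation untested.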